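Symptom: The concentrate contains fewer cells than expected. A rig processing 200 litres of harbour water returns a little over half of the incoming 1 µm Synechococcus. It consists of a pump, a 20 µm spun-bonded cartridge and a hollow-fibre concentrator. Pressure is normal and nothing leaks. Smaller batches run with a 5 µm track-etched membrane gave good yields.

Suspect the cartridge first. Fibrous media trap cells far below their rating, and a pleated 20 µm version is unlikely to help much. Fit 35 µm pleated polypropylene, which can restore recovery to the membrane's level.

Few products have been checked, so verify yours. Run diluted culture through the full rig at working flow, in replicate with each filter. Calculate recovery as total cells out divided by total cells in. Go coarser if the cartridge clearly trails the membrane, and confirm with 200 litres of harbour water. Remove larger plankton afterwards by flow sorting.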